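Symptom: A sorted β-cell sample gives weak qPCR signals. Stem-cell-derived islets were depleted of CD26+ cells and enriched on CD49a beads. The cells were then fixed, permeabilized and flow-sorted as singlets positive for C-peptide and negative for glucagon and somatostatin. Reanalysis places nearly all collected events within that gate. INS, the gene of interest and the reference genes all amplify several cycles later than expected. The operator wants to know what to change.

Likely cause: Too little amplifiable RNA is reaching the reaction. Fixation cross-links RNA, and intracellular staining exposes it to RNases, which can delay every target together.

Already excluded: In samples lysed straight after CD49a capture, δ cells may remain among the β cells and distort bulk expression. Reports of this are inconsistent, so anyone using beads alone should test an aliquot by co-staining for insulin and somatostatin. This sample went on through a single-cell gate that rejected somatostatin-positive cells, and reanalysis confirmed the sort. Accept its purity and troubleshoot the RNA in the normal way.

Remedy:

1. Run a known good RNA sample in parallel to test the reverse transcription and qPCR reagents.
2. Measure RNA yield and fragment size.
3. Use an extraction kit intended for fixed cells, including its protease and heating steps.
4. Keep staining buffers cold and add RNase inhibitor.
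5. Repeat with equal RNA inputs and short amplicons.

Once the reference genes amplify reliably, normalize to them and interpret the results as usual.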